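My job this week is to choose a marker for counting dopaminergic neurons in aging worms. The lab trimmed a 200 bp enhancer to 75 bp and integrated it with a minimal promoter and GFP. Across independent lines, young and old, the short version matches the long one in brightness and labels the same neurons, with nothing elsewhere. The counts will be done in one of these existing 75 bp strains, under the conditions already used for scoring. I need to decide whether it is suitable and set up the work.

Before agreeing, I should ask what I am inferring from the trimming. It misleads when someone sees a core working alone and concludes that the flanks can be rewritten in the complete enhancer. Replacement gives different junctions and spacing from removal, and can silence a core that was active by itself. I would be most wary if shortening had weakened or spread the expression.

None of that is at stake here. We will count cells in a strain that has already been scored, so the core keeps exactly the neighbors it had when tested. All I need is for this transgene to mark these neurons, and that has been observed directly, at full brightness and at the relevant ages. A panel of flank replacements could not alter my decision. I will use the short reporter.

The setup is routine.

1. I will choose a healthy line whose expression is typical of the set, confirm that it is homozygous, and freeze a stock.

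2. I will synchronize animals and raise them at the established temperature on the usual food, moving adults away from their progeny as needed.

3. I will fix the imaging settings using young adults and keep them for every age.

4. I will code the image files so that I score without age labels, recording each expected neuron by position.

5. Where a cell seems to be missing, I will inspect it with Nomarski optics, since lost fluorescence does not necessarily mean a lost neuron.

6. I will repeat the counts with independently grown populations.

In the methods I will describe the 75 bp fragment as sufficient to label dopaminergic neurons in this construct, and give the promoter and strain. That is the only claim about the enhancer that the project needs. I can start the plates today.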